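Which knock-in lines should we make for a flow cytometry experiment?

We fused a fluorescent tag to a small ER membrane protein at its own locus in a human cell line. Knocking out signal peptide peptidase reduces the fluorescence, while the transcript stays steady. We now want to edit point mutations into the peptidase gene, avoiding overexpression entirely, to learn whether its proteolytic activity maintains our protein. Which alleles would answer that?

Most people would start by editing one catalytic aspartate and confirming with the other. Yet both lines could go dim simply because those residues help the peptidase grip and protect your uncut protein. Native expression does nothing to separate that role from catalysis.

Add an allele in the PAL motif, leaving the two aspartates untouched. Try candidates in your knockout first, and choose one with normal abundance and ER localization that leaves a known substrate uncleaved.

Measure median fluorescence in several independent clones per allele. With the knockout as baseline, compute R = (edited − knockout)/(parental − knockout) and an interval across clones. Cytometry of this kind cannot show association, so also immunoprecipitate through the tag and normalize bound peptidase to captured target.

An inactive allele with R tightly around one shows that proteolysis is not needed. Dim cells with preserved binding for every inactive allele point toward cleavage. Dim cells with no binding settle nothing. That outcome is possible, because support for the PAL strategy comes from just one overexpressed pair.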